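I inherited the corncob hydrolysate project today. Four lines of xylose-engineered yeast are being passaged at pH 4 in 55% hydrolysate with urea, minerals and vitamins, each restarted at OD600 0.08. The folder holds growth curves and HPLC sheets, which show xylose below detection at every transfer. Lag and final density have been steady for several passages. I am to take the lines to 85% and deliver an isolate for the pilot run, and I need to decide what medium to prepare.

My first question is whether the cheap medium is selecting for everything we need. It can fail when poorly fed cultures stop after the hexoses or acetate and get transferred with their xylose still in the flask. Passaging then probably favors survival and early growth alone. In that case I would put most lines on 10 g/L yeast extract so that they could grow through to the last sugar.

These sheets show no xylose left at transfer, and they come from the hydrolysate cultures themselves. Every passage therefore already includes the xylose phase, and I have no reason to enrich.

I will prepare the same urea and mineral recipe and keep the inoculum at 0.08. Since lag and density have stopped improving, the next flasks go to 65% hydrolysate. I will transfer as growth levels off, continue the routine sugar measurements, and step up again whenever progress flattens. At 85% I will streak out all four lines and compare isolates in that medium, choosing on residual xylose and biomass, with lag as the tiebreaker.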